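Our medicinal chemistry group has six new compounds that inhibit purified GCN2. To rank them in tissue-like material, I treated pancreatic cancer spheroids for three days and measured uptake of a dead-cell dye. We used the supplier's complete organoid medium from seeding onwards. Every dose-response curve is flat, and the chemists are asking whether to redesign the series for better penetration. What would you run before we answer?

First read the supplier's ingredient list for Y-27632. In colon spheres, this anti-death additive can remove essentially all the core killing from GCN2 inhibition, so a good compound could look inert. That observation has narrow support, and labs do not all get the same results. Your tissue and chemistry need their own test.

If it is present, form tight spheroids, wash them, and restore it to half the wells. Dose compounds and solvent controls in both halves, checking that removal itself does not alter viability, diameter or packing. Ordinary rich medium will do, as crowding deprives the interior.

Genotype TP53 too. Pancreatic cancers often carry mutations, and this death appears to depend on functional p53. Include responsive wild-type colon spheroids with 5 µM TAP20 as a reference.

On day three, subtract area × mean background from integrated dye density, keeping interior and periphery separate. If compounds exceed their matching solvent control only without the additive, rank them without it.

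Before redesigning any compound that stays flat, ask whether it suppresses starvation-induced ATF4. Keep low-glutamine killing as a side investigation, since some laboratories see protection instead.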